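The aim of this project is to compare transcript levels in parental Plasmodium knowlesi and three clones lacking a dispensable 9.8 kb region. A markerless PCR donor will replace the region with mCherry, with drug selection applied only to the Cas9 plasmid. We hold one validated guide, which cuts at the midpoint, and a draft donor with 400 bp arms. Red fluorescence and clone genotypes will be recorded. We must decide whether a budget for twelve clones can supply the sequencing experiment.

Twelve clones should suffice, provided the arms are first extended to at least 800 bp. Each arm lies nearly 5 kb from the break, where the draft donor would be expected to edit about one survivor in seven. Longer arms should raise this to around half. We will not budget for another guide, because distance reduces editing only gradually here, probably because parasites without canonical end joining seldom survive a cut unless they use the donor.

The chance of obtaining at least three edited clones among n is 1 − q^n − npq^(n − 1) − [n(n − 1)/2]p²q^(n − 2), where p is the edited fraction and q = 1 − p. For twelve clones, this is about 98% at one half, but only about 25% at one seventh.

Because the planning values have limited support, we will recalculate using the red fraction after recovery, expected at two to three weeks. Early fluorescence and bulk junction bands will not be used to estimate p. Only clones with both junctions and no remaining target sequence will be sequenced.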